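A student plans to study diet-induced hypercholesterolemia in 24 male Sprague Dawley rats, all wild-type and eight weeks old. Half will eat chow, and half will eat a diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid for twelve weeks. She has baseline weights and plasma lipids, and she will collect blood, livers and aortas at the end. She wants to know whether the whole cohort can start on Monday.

**1. In which rats would this recipe be dangerous?**

It endangers rats that lack ApoE or carry human ApoE2, probably because they cannot clear the lipid load. It can kill every knockout within two weeks, suddenly and apparently through pulmonary edema. Long studies in those animals need chow, or a milder diet first piloted for survival in the knockouts.

**2. Does that concern apply to her cohort?**

No. Her rats are all wild-type, so their ApoE-mediated lipoprotein clearance is intact. Such animals tolerate this diet for months. She has no reason to reduce the fat or delay for a survival pilot.

**3. How should she proceed?**

She should randomize cages to the two diets, start on Monday, and compare lipids and tissues at twelve weeks. She should expect little plaque, since rats resist it. Laboratories report mixed results with these diets, so she should confirm her stock's response through routine health checks and lipid measurements. Good survival here would say nothing about safety in knockouts.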